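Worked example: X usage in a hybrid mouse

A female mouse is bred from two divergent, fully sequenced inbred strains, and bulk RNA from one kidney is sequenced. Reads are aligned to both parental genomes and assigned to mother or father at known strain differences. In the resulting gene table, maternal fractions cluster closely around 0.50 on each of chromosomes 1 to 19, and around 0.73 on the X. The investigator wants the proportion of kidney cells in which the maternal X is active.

An allelic ratio on the X represents a proportion of cells provided that inactivation is what makes the alleles unequal. This can fail in libraries that are imbalanced on autosomes too, perhaps because they contain material from several individuals. For that reason, unphased samples genotyped from their own RNA are screened on two autosomes of about the X's size, and set aside if either folded estimate reaches 0.60.

In this kidney, the same counting procedure already places genes on every autosome close to one half. There is no general imbalance to explain, and the ordinary calculation applies. Since the parental origin of each allele is known, folding is also unnecessary.

1. Retain well-covered X-linked sites, taking the deepest in each gene so that no gene is counted repeatedly. Filter on total depth. The parental genomes establish heterozygosity, so a site remains informative even when one allele is scarcely expressed.

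2. Leave out the pseudoautosomal region and genes known to escape inactivation, which pull the ratio towards one half. Omit Xist as well, because it is transcribed from the inactive X.

3. For each remaining gene, calculate m = maternal reads/(maternal reads + paternal reads).

4. Take the median of m across genes. This limits the influence of individual genes whose expression differs between the strains for regulatory reasons.

5. Resample the genes with replacement a few thousand times, recalculating the median each time. The 2.5th and 97.5th percentiles give a 95% interval.

If the retained genes still centre on 0.73, the conclusion is that about 73% of the sampled cells use the maternal X and about 27% use the paternal X. The figure is approximate because cells contribute to a bulk library in proportion to their RNA content. It describes this kidney, and a statement about the cross as a whole would require more animals.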